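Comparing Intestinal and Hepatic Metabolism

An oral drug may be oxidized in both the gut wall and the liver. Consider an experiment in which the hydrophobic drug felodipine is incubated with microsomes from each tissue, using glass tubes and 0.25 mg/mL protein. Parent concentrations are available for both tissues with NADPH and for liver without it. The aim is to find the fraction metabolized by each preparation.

Each tissue requires its own incubation without NADPH. Using values from one preparation only, calculate percent depletion as 100 × (parent without NADPH − parent with NADPH) / starting parent.

Reusing the liver control is unsafe because non-metabolic losses may lie tens of percentage points apart, even in glass at one protein concentration. How often this happens is poorly established, but it could explain all the apparent intestinal turnover. Without an intestinal control or metabolite measurements, report intestinal parent recovery alone. The fraction metabolized remains undetermined, and no provisional value is justified.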